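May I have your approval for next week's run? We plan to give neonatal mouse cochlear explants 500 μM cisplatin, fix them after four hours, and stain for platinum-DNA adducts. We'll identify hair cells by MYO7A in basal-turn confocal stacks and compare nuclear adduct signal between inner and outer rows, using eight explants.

You're selecting drug-exposed cells by a marker, which can hide the worst affected if injury switches that marker off. It happens with fluorescent reporter viruses, where dying cells go dark and the most advanced infections are missed. In your preparation, 24 hours at this dose makes MYO7A barely detectable in intact hair cells, probably by inhibiting protein synthesis. Staining largely returns after a day's washout, but survival at that 24-hour point has to be scored with phalloidin and nuclei.

The bias needs enough time for the marker to fade, though, and you're fixing at four hours. MYO7A is unchanged then, even at 750 μM, so fading won't remove cells from either row. Go ahead with MYO7A selection, keep your imaging settings constant, and compare the rows within each explant.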